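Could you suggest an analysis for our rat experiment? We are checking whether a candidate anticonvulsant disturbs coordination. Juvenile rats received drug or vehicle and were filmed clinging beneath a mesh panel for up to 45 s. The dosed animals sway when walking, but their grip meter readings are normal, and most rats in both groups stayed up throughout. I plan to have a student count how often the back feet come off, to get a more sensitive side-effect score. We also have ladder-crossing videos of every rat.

Score hanging by the forepaws alone as a possible sign of competence, and keep it out of your side-effect total. A coordinated animal can probably afford to give up support, whereas a strong but unsteady one holds on and stops moving. Your planned score could therefore make the drug look beneficial.

Give your student coded files and this plan.

1. Count occasions when the back feet leave the mesh while the front feet hold. Log clear missed grasps, and grip losses ending immediately in falls, elsewhere.
2. Count motionless spells and add up their duration, reading more as worse. Try a 1 s minimum and settle it on pilot clips, since a 3 s rule could miss many.
3. Report fall times and the number lasting 45 s. Where hanging times differ, express scores per second aloft.
4. Within each treatment group, calculate Spearman correlations between these scores and ladder errors.

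That last check matters because the interpretation rests on limited mouse evidence. If releases accompany ladder errors or early falls, reconsider them as failures. Drowsiness could also reduce climbing, so assess sedation separately.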